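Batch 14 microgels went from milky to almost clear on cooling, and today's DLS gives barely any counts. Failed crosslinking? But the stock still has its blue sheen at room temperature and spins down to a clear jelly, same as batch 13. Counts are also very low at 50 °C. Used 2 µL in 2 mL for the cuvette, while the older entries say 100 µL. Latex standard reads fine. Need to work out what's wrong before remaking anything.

The cuvette is almost certainly just too dilute. I used 2 µL where the older entries say 100 µL, so I should expect about a fiftieth of the usual signal. That explains the low counts at both temperatures, and the latex result clears the instrument.

The crosslinking looks fine. Microgels normally go nearly clear on cooling because they swell and lose contrast with water. Free chains wouldn't keep a blue sheen or spin down to a jelly, and batch 13 did the same.

Next I'll mix the stock well, making sure any pellet has fully redispersed, and put 100 µL into 2 mL of filtered water, leaving the sample itself unfiltered. I'll measure at room temperature and 50 °C, allowing ten minutes at each, with batch 13 at the same dilution alongside. I need to compare derived count rates, since the automatic attenuator can hide differences. A clean correlation curve and a size that shrinks on heating and recovers on cooling will mean batch 14 is good to use.

If counts are still well below batch 13, I'll dry and weigh 1 mL of each stock in case I lost material during washing, then adjust the dilution to match. There's no reason to remake anything now, and the 100 µL dilution is going into the protocol.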